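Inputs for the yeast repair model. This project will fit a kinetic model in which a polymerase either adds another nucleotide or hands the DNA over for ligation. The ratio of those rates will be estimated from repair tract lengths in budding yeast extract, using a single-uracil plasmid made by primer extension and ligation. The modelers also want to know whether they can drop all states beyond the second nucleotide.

1. Make a supercoiled version before collecting tracts. Ligated circles are relaxed, which can conceal the very states the modelers propose to drop. In Xenopus egg extract, negative supercoiling can take tracts beyond two nucleotides from none to about two-thirds, perhaps through changed protein assembly ahead of cutting. Yeast needs its own comparison, as the effect can be modest elsewhere.

2. Treat half the preparation with gyrase: 150 µg at about 1.5 µg/µl, 0.5 µl Supercoil-It HS, 1× buffer, 37°C, three hours. Give the other half buffer alone, then phenol-chloroform extract and precipitate both, so that handling is identical.

3. Inspect both on an intercalator-free gel, because a failed treatment would mimic agreement.

4. Repair to completion at identical DNA and protein concentrations, since extract strength itself changes tract length. Use several sequences if the model is to be general.

5. Compare replicate distributions. Where they agree, fit the relaxed data for that lesion and sequence. Otherwise, fit separate rate ratios by topology and retain every state that either form populates.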